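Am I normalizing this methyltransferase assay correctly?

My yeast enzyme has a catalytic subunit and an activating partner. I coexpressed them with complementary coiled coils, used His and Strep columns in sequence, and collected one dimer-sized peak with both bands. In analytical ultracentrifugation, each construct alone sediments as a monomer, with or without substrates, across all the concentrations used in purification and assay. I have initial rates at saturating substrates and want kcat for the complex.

Rates like yours arise as every active molecule in the tube adds product to a common pool, so assigning them to one complex requires that it be the only plausible source. That can fail when a subunit also makes a stable homodimer, which may persist through both affinity columns and elute beside the intended pair. Your ultracentrifugation settles this, because neither construct pairs with itself under the relevant conditions. The dimer peak is your heterodimer, and the usual normalization is right.

Determine its molar concentration from absorbance at 280 nm, using the sum of both tagged subunits' extinction coefficients and allowing for any bound cofactor. Subtract the no-enzyme blank from each initial rate. Check that the rate scales with enzyme concentration and does not rise with more of either substrate. Keep conversion low, since the product S-adenosylhomocysteine inhibits many methyltransferases.

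Then calculate kcat = Vmax/[heterodimer], carrying through the errors in rate and concentration. Repeat with an independent preparation and report the value as turnover of the tethered complex under your assay conditions.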